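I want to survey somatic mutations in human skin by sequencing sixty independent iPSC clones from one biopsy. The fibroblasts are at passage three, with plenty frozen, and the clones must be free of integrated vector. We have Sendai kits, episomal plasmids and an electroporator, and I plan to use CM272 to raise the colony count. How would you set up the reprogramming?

The usual fear with so many clones is running out of young cells, but your frozen stock covers that.

I would think harder about putting a booster and a delivery system into the same cells. If a booster wakes the cell's antiviral defences, a vector that survives by copying its RNA may be shut down. The booster then has nothing left to boost, so the result can be zero.

CM272 helps the reprogramming factors bind chromatin, but can't reprogram by itself, and it induces interferon response genes in fibroblasts. Sendai is the vector that depends on RNA replication. Adding the drug after Sendai transduction can abolish colony formation, probably for this reason, though the evidence is thin. You could wait a month and have nothing to sequence, however many wells you seeded.

Use the episomal plasmids, with which CM272 gives roughly threefold more colonies. Treat after transfection, starting at 200 nM for 48 hours. Titrate first for lower H3K9me2 relative to total H3 with growth preserved, because about 315 nM can halve growth. Screen the clones for plasmid loss as usual. If you prefer the Sendai kits, leave CM272 out entirely.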